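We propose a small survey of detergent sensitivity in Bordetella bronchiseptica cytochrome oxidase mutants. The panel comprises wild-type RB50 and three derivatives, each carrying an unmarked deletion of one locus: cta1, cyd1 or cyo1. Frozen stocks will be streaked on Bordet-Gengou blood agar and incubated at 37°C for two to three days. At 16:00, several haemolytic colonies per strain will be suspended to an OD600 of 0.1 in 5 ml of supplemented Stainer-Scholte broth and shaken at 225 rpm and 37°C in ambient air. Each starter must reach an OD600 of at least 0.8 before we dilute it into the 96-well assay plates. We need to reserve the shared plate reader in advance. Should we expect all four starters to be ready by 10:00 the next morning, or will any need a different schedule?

Going from an OD600 of 0.1 to 0.8 takes three doublings, and I have 18 hours. Assuming a typical RB50 doubling time of 1.5 to 2 hours in Stainer-Scholte broth and a two-hour lag, the wild type should get there in about six to eight hours. With the same lag, a mutant would miss the deadline only if its doubling time exceeded about 5.3 hours.

That overnight schedule belongs to cells with an intact respiratory chain, though, and Bordetella cannot fall back on fermentation. Could one deletion slow it roughly threefold? Each strain loses just one of several terminal oxidases. The bd-type enzyme encoded by cyd1 should matter most at low oxygen, which a shaken culture is likeliest to encounter once it is already dense. Losing cyo1 leaves both a bd-type quinol oxidase and the cytochrome c branch. Losing cta1 could reduce energy yield, but leaves the quinol oxidases, including the proton-pumping bo-type enzyme suited to plentiful oxygen. I can imagine a modest reduction in rate or final density, but I see no basis for predicting one large enough to use up this margin, and 0.8 is well below the usual final density in this medium.

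I also wonder about the inoculum. Colonies grown for two to three days may lag, but even a six-hour lag leaves four hours per doubling. Any smaller mutant colonies are compensated for by setting the starting OD. Picking haemolytic colonies and keeping them at 37°C favours the same Bvg-positive state in every strain. The slow, fastidious growth of B. pertussis is not a concern for this species, and any detergent sensitivity should only come into play in the assay plates.

I expect all four starters to be at or above 0.8 by 10:00, and I am quite confident, although the mutant growth rates are inferred. I would start them together at 16:00 and reserve the reader for that morning.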